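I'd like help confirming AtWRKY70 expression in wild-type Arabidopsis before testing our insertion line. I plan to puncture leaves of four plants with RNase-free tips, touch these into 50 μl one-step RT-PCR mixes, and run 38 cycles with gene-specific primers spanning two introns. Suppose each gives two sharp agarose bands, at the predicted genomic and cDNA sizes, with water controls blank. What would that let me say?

A punctured leaf cell ruptures at once, leaving RNA, DNA and RNases on the tip. Its neighbours begin wound signalling, which could alter a defence regulator such as WRKY70. However, making and splicing new transcripts takes minutes, whereas the sample leaves within seconds. With one prompt puncture per leaf, the RNA represents the leaf beforehand. During transfer and reverse transcription some will degrade, but dilution into 50 μl limits this, and degradation could only weaken the signal.

Once in the mix, the transcript is copied without its two introns, while genomic DNA retains them, so two products are expected. Crude template and 38 cycles do give mispriming an opportunity. To mislead here, though, an unrelated product would have to be sharp, fall at precisely the predicted spliced size and recur in all four plants, beside a correct genomic band and without other products. That is much less likely than amplification of a transcript normally present in leaves. Blank water controls also argue against reagent contamination.

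The result would support saying that spliced AtWRKY70 mRNA is present in the sampled wild-type leaves, with the larger band representing co-sampled genomic DNA. Sequencing the smaller band would formally confirm its identity, but is not needed before proceeding. The assay does not measure abundance. For the insertion line, run wild type alongside and include a reference transcript, since an insertion between the primers may remove both bands and resemble failed sampling.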